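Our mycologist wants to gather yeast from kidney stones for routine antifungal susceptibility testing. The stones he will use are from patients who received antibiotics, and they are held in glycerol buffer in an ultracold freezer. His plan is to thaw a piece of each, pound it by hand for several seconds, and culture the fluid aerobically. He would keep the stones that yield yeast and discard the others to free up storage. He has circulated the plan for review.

A quick turn with the pestle is the customary way to open a stone, but it lets too many positive specimens pass as negative. Of thawed kidney stones that grow something after bead beating, roughly a quarter grow nothing after brief grinding. That fraction covers bacteria and yeast together, and yeast are among the losses. Grinding can even leave a bare plate for a stone that gives tens of thousands of colony-forming units per mL when beaten. Under this plan, useful specimens would be thrown away.

He should put each piece in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline and beat it for 15 seconds, once. A buffer-only blank should follow it through plating and incubation. Sparse growth needs identifying too, since each colony from a 10 µL inoculum represents 100 colony-forming units per mL.

Beating occasionally misses one species in a mixed culture, so a plate showing only bacteria does not exclude yeast. I would approve the plan with beating substituted, and no stone should be discarded on the strength of a briefly ground sample.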